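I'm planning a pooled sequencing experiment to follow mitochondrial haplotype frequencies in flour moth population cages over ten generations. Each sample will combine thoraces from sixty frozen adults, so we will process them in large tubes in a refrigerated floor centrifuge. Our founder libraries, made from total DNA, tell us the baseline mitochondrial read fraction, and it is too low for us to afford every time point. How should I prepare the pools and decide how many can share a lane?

Use a tuned intermediate spin to discard nuclear material, then collect mitochondria from its supernatant at 13,000 × g. The familiar approach of clearing at 1,000 × g and keeping the next pellet falls short because so much nuclear DNA from moth thorax survives clearing. A 6,000 × g pellet is unlikely to beat your founder libraries, and a larger centrifuge won't change that.

Work through these steps with spare moths, starting with 10 minutes at 4 °C for every spin.

1. Dounce the tissue in cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8, scaling from 1 mL per three thoraces. Hold back some homogenate.
2. Remove cuticle at 1,000 × g and divide the supernatant four ways.
3. Run the portions at 2,000, 4,000, 6,000 and 8,000 × g, respectively. **Carry the supernatants forward**, retaining the pellets only for testing.
4. Centrifuge each supernatant at 13,000 × g.
5. Extract DNA from both sets of pellets and the homogenate. Measure one mitochondrial gene and one single-copy nuclear gene by qPCR.
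6. Find ΔCt = Ct(nuclear) − Ct(mitochondrial) for each, and calculate enrichment as E = 2^(ΔCt of fraction − ΔCt of homogenate).
7. Choose the force with the highest final E and adequate library input, and use it for every cage and generation.
8. Predict the mitochondrial read share as Ep/(1 − p + Ep), where p is your founder fraction.
9. Sequence a pilot, because that prediction can be optimistic and most reads will probably remain non-mitochondrial. Divide the mitochondrial reads you need per pool by the observed share, then divide lane output by that number to get pools per lane.

I would expect about 6,000 × g to work best, since gentler spins separate poorly and harder ones also pull down mitochondria. However, that setting rests on one species in a microfuge. Your longer tubes may shift it, so tune with the rotor and volume you will actually use.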